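A hasty reader, seeing unchanged dendritic cell counts in inflamed mouse lungs, would decide that a depletion treatment had failed. Yet conventional dendritic cells can fall substantially while inflammatory ones, counted under the same markers, rise to replace them. Any readout that adds a growing component to a shrinking one can conceal both.

**Worked case**

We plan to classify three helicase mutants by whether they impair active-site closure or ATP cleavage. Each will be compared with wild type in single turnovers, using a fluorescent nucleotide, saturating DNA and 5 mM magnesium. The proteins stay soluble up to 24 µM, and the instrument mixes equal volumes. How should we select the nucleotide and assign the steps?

The photomultiplier, like the broad cell count, pools populations. Brighter closed complexes correspond to the arriving cells, and complexes losing their diphosphate to the disappearing ones. A mutant that merely holds product loosely could therefore appear unable to close. Cells can be separated with more markers, but when cleavage and release are fast these two signals have one rate, so the loss must be minimized beforehand.

Retention is approximately [E]/([E] + Kd), with [E] here 12 µM after mixing. Assume 90% initial binding and a product enhancement 1.5 times the initial one. A diphosphate Kd of 2 µM gives a slow amplitude of 0.86 × 1.5 − 0.9, about 0.4. At 8 µM, it is zero.

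Measure candidate diphosphates against all four proteins on DNA, and select a fast-binding, hydrolyzable analog whose product Kd stays well below 12 µM. Use about 2 µM nucleotide. Where fluorescence and quench-flow rates agree, the order remains open. Test ATPγS with the matching label, confirm negligible cleavage, and take a surviving slow phase as support for closure preceding chemistry.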